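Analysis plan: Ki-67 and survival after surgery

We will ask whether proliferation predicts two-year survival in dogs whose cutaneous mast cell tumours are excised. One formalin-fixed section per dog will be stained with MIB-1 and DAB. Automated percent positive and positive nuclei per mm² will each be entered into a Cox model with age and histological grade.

We will first identify about 100 software-positive nuclei by morphology on a few inflamed slides, because weakly stained granulocytes and labelled reactive stroma can inflate both predictors. If nearly all are tumour cells, the predictors stand. If non-tumour cells are common but rarely dark, we will also try strongly stained nuclei per mm². If they are often dark, or unidentifiable, we will try KIT/Ki-67 double labelling.

Without mast-cell-restricted counts, scores will be flagged unreliable where reactive stroma is abundant or inflammatory cells exceed 10% of tumour cells. We will report survival models with and without those markedly inflamed tumours.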